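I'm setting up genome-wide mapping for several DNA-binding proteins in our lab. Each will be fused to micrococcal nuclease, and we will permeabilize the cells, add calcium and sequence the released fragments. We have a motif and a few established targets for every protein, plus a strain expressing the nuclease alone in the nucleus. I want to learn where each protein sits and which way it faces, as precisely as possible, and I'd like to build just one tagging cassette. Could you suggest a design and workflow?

The usual approach is to put the nuclease (MNase) on a very short linker in the hope of tighter cuts. The flaw is that the enzyme still has to reach DNA. Going from about 33 residues to 8 may leave the pattern much as it was, or eliminate cutting, probably when the tagged end is held away from DNA.

1. Build the cassette with about 33 mostly hydrophilic residues: eight from the vector, then 3×FLAG and a few joining residues. The epitope provides most of the length, so it belongs between protein and MNase.
2. Seek direction by tagging the terminus held nearest the DNA. If a long tail or another domain intervenes, anticipate cuts on both sides and consider the other end.
3. Test any short linker beside the long one, protein by protein. Lengthen the linker of an expressed but inactive fusion before doubting that it binds.
4. Stop digestion about 30 seconds after adding calcium, and call sites and orientation from that sample. Use strong motif matches (p < 0.001) for orientation.
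5. Align sites by motif strand and average fragment ends per base over 100 bp windows. Multiply counts by genome size divided by mapped fragments, then subtract your free-MNase control, scaled the same way.
6. Confirm enrichment at established targets over random regions, expecting roughly tenfold to several tens of fold. Then compare flanks. One-sided cutting indicates orientation, while symmetry leaves the question open.

A 20-minute sample is optional, and any poor-motif peaks it adds need independent validation. They might be nonspecific cuts near real sites, which free MNase would not rule out.

The linker advice rests on a few yeast proteins, with length and composition confounded. Treat 33 residues as a starting point and check each fusion as in step 6.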